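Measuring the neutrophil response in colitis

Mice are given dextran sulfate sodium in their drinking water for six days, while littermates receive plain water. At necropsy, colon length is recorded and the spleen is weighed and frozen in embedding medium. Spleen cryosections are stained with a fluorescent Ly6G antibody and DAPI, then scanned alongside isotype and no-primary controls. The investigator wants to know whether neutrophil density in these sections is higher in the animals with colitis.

A hasty count from the brightest fields would overstate neutrophil density, because splenic neutrophils lie mainly in the red pulp and are sparse in the white pulp. Fields must therefore be chosen without regard to their staining.

The marker also deserves a moment's thought in any colitis experiment. In sections of mouse colon, distal absorptive colonocytes express Ly6G strongly even in health, while proximal epithelium shows little or none. Counting neutrophils there requires an independent marker, such as neutrophil elastase, and exclusion of epithelial cells. These sections, however, are spleen. They contain no colonocytes, so the usual Ly6G count is appropriate.

1. Code the slides so that the scorer does not know the groups, and confirm that all were scanned with the same settings.
2. Use the isotype and no-primary controls to assess background, including red pulp autofluorescence. Choose one threshold for the batch.
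3. Place fields on a regular grid with a random starting point, using several well-separated sections per spleen. Omit folds and tears.
4. Segment nuclei in the DAPI channel and count cells outlined by Ly6G. Inspect a subset for ring-shaped or lobed nuclei, and check that touching cells have been separated.
5. For each mouse, divide the total number of positive cells by the total area examined to obtain neutrophils per square millimetre.
6. Compare the groups using one value per mouse. Report spleen weight as well, since an enlarged spleen can hold more neutrophils at the same density.

The Ly6G-positive cells can be reported as splenic neutrophils, and no epithelial counterstain is needed.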